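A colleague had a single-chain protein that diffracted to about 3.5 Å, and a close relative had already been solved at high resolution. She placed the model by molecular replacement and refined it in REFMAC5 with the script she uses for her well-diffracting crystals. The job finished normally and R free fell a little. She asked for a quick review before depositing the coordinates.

The borrowed script needs checking for riding hydrogens. Although they add no parameters, they typically cost about half a percentage point of R free in REFMAC5 at worse than 3 Å. She should rerun with MAKE HYDROGEN NO and automatic X-ray weighting. The relative should supply ProSMART restraints for 40 cycles, followed by a separate 20 cycles with only jelly-body restraints at sigma 0.01, so that the model can settle into her data. The hydrogen penalty may depend on the program version, which a pair of otherwise identical runs would reveal.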